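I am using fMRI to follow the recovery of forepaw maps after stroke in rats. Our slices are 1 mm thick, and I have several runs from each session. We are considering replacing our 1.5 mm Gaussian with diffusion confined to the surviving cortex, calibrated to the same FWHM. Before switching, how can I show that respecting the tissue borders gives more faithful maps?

Your maps come from pooling neighboring voxels, and tissue borders shrink that pool even at a calibrated FWHM. Diffusion could therefore look better just by averaging less.

Run repeated unit-variance white noise through both complete pipelines on each rat's geometry. Calculate the effective pool size, N = 1/output variance, and narrow the Gaussian until median cortical N matches. Check this approximate match against real residual variance. Then score diffusion, the narrowed Gaussian and unsmoothed data against independent runs. Credit the borders only if diffusion beats that Gaussian, and claim a net gain only if it also beats no smoothing.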